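Two materials sold under one name can carry different minor ingredients, and experiments sometimes respond to them. Chemists who grow fluorescent gold clusters in the blood protein albumin get a slightly dimmer glow from the defatted grade. Fatty acids clinging to ordinary albumin help, probably by making the clusters' surroundings stiffer or less polar, yet the protein gets the credit.

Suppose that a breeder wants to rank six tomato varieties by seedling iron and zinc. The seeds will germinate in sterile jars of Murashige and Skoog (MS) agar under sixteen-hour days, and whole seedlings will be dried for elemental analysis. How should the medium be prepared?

"MS", like "albumin", is one name for several possible mixtures, and whatever the extras do will be credited to something else, here the varieties. The known extra is citrate, a metal binder absent from the standard formula but present at 50 µM in one commercial premix. In Arabidopsis it can lower seedling iron and open zinc differences between genotypes. Tomato may behave similarly, in which case the ranking could change with the supplier.

To find out, make MS from individual salts, split the batch, and add 0, 50 or 100 µM citrate, all at pH 5.7. Grow every variety on each, with at least three replicates. Take the citrate-free medium as the baseline, and report any difference that depends on citrate as conditional.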